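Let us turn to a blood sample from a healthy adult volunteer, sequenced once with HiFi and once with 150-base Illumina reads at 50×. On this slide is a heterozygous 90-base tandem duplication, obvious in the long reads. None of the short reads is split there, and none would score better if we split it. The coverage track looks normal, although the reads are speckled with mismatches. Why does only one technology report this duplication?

Those speckles should catch your eye. A coverage track counts noisy reads and strays from other repeat copies, so it can look healthy when hardly any correct reads cross the junction. You might blame identical copies, yet around three in four unsupported human duplications have junctions a short read could distinguish.

So we reconstruct the allele from its own long reads, with 2 kb flanks. We insist on three or more closely matching spanning reads and no leftover variants, since a faulty consensus would fool both of our tests.

First, slide a 150-base window across the breakpoint. What fraction of windows align better to the reference with just this duplication added than to the plain reference? That is expected support. Below 0.3, the junction is uninformative.

Second, map the actual short reads to our allele and count flawless crossings, comparing with supported heterozygous duplications. Fewer than five, with expected support of at least 0.5, points to poor sequencing. It does not establish a mechanism such as GC bias. Get both numbers before you name a cause.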